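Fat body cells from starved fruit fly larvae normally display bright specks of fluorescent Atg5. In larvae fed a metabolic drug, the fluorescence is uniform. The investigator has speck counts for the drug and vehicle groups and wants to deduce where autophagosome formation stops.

Suppose B bound molecules occupy N sites, and a site becomes visible above T molecules. Specks then require roughly B/N > T. They can vanish because B falls or because the protein is spread among more, smaller sites. B can even rise as they vanish, so counts cannot establish failed recruitment.

We therefore need a measurement of B that ignores N. Centrifugation pools the sites. Homogenize identically treated fat body without detergent, clear debris, and pellet membranes at 137,000 × g for 20 minutes. Blot lysate, supernatant and pellet for several early proteins, with soluble and membrane markers.

A target's pellet signal P scales with both binding and recovery. The membrane marker M tracks recovery, which cancels in:

R = (P/M for drug) ÷ (P/M for vehicle).

R says nothing about lipidation, so measure Atg8a–PE separately. With stable totals, R well below one supports defective recruitment or retention. Otherwise, reduced Atg8a–PE suggests a block after association, at or before lipidation, while preserved Atg8a–PE suggests faulty assembly. The argument assumes that P represents membrane-bound protein, so test for aggregates by flotation.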